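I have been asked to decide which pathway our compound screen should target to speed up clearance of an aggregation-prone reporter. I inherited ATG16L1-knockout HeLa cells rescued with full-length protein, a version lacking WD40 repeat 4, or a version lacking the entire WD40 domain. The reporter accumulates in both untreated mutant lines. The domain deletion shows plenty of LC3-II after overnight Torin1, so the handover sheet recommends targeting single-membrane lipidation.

That recommendation requires normal canonical autophagy in both mutants, and I can't assume it in either.

Losing one repeat breaks a closed propeller, which is worse than removing it. I should expect almost no LC3 lipidation by either pathway, and FIP200 binding may disappear even though its site remains. Whole-domain removal can delay induction by hours and suppress basal turnover, both of which overnight Torin1 could hide. Poor canonical autophagy could therefore explain all the accumulation.

I need stable, expression-matched lines, including K490A, which impairs single-membrane lipidation while sparing Torin1-induced lipidation. Parental and knockout cells will run alongside them. I'll sample at 0, 1, 3, 6, 12 and 24 hours of Torin1, calculating flux as loading-normalized LC3-II with bafilomycin minus that without.

Since the reporter accumulates at rest, basal turnover matters most. I'll label with azidohomoalanine for 18 hours, chase for two, and directly compare label retention across untreated lines 12 hours later. Labs disagree about whole-domain removal, so I need our own measurement.

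I'll back the proposed screen if K490A cells accumulate reporter despite normal canonical turnover.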